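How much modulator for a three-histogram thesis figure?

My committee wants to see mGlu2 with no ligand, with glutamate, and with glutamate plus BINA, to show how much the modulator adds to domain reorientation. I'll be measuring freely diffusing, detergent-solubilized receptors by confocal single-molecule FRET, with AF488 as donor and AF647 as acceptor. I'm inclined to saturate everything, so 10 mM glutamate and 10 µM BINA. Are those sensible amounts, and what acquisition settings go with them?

Saturating everything is the normal habit, but it assumes that unlabeled ligands add no signal. With detergent-solubilized mGlu2 under 488 nm excitation, adding BINA pushes up the fluorescent background your bursts have to beat. This is bench knowledge rather than a calibrated result, and you should plan around it.

Drop to 1 µM. The histograms are usable at that dose, and alongside saturating glutamate you still get full reorientation of the flytrap domains. If your committee wants 10 µM, use Cy3B or AF546 with 535 nm excitation and note the different doses in the legend.

For the rest, treat wells with 1 mg/ml BSA for at least 1 hour. Use 30 to 100 pM receptor in Tris-buffered salts (pH 7.4, 0.005% LMNG, 0.0005% CHS, 0.005% GDN). Start at 25 µW for 488 nm and 12 µW for 635 nm. Require at least 40 photons per burst, at most 0.16 ms between photons, and stoichiometry from 0.3 to 0.7.

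Make your third histogram with 10 mM glutamate plus 1 µM BINA.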